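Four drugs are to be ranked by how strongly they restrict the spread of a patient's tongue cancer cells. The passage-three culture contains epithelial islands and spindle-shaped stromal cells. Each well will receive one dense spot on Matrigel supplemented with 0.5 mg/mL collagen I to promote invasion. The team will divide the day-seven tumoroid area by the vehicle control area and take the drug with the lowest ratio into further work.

**1. Why might the ranking mislead?**

The stromal cells are probably fibroblasts, which can contract collagen and wreck the gel around day five. Shrinkage then resembles drug response.

**2. What should change?**

Spot onto pure 4 mg/mL Matrigel. Obtain invasion by feeding complete Endothelial Cell Growth Medium 2 mixed 1:1 with medium conditioned by cancer-associated fibroblasts.

**3. When can the ratios be ranked?**

Rank them once untreated gels have stayed intact for all seven days. Evidence for this recipe is limited, so run that check on this patient's cells.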